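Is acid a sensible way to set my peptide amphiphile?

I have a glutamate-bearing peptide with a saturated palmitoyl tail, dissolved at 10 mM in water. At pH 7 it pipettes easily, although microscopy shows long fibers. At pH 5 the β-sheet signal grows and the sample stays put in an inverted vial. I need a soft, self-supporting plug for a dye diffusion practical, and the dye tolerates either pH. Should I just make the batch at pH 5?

Best answer: Yes, use pH 5. Acidifying until a sample gels can backfire when the amphiphile carries a diacetylene that you intend to photopolymerize. That reaction seems to need a particular packing geometry, so a neutral liquid can react better than an acidic gel. Your palmitoyl tail is saturated, which leaves no such reaction to spoil. You only need a physical network, and reducing the repulsion between glutamates gives you one. Lower the pH gradually, let the plugs set, and invert one to confirm that it holds.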